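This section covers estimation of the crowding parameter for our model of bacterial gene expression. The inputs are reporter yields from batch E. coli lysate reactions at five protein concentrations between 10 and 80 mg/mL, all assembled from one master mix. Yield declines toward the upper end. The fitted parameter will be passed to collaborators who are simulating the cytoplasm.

Before fitting, we will repeat each lysate concentration with one, two and three times the standard nucleoside triphosphates (NTPs), going higher if yield keeps rising. Standard means 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. The NTP optimum increases with lysate concentration, so fitting the original series would attribute a largely recoverable loss to crowding. Raising NTPs uniformly would also mislead, because it inhibits dilute reactions. We will fit each concentration's best yield after retuning magnesium, and verify the shift on separate days, since it may vary between preparations.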